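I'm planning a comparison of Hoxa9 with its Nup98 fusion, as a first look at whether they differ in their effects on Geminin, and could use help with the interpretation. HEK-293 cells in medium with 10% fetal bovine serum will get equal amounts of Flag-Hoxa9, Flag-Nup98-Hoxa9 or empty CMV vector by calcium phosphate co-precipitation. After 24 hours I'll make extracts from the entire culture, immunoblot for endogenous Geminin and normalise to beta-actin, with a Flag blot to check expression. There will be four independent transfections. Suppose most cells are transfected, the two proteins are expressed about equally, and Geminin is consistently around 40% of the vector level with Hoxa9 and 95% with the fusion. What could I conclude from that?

A bulk blot after transient transfection works best when most cells express the construct and the target is fairly uniform between cells. You have the first condition, but Geminin is low in G1 and high from S phase until mitosis, so a cell-cycle shift could change its average without any direct effect on degradation.

To explain your result alone, though, Hoxa9 would have to cut the Geminin-rich fraction from roughly 55% to about 20–25% within 24 hours, including the lag before expression. That is a strong arrest for HEK-293 cells, whose adenoviral proteins weaken G1 control, so it is unlikely to be the whole explanation. Masking by the fusion would similarly need a large opposing shift. General transfection stress is covered by the vector control, and either cycle effect would still be a real difference between the proteins.

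You could conclude that, at comparable expression, Hoxa9 lowers endogenous Geminin by about 60% in these cells, whereas Nup98-Hoxa9 has little or no effect at 24 hours. That answers your first question well. It is consistent with the fusion lacking Hoxa9's ability to promote Geminin turnover, but claiming that mechanism would need a half-life measurement alongside DNA-content profiles.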